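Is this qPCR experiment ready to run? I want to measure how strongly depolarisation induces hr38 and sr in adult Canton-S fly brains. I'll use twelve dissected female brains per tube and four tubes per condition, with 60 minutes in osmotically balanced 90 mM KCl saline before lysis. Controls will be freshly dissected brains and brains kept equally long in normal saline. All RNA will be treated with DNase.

The usual objection is that dissection and incubation alter expression by themselves, but your two controls cover that. What I'd question is the single endpoint, which is conventional for other stimuli. When a time limit is set by the quickest cases, slower ones fail it even though they would get there. Plant biologists see this with Impatiens buds, which seem to resist gene transfer after the standard three days with Agrobacterium but, for unknown reasons, accept it after six.

Your hour is their three days. It suits optogenetic or thermogenetic firing, but here it will understate induction, and you may decide that your brains hardly respond.

High KCl turns on activity genes more slowly in dissected fly brains, and that lag is also unexplained. At 60 minutes, expect roughly 2.5-fold for hr38 and 1.5-fold for sr, the latter just 0.6 cycles and easily lost in scatter. Treat hr38 as your main marker, extend both the KCl and saline incubations to 90 uninterrupted minutes, and lyse immediately afterwards.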